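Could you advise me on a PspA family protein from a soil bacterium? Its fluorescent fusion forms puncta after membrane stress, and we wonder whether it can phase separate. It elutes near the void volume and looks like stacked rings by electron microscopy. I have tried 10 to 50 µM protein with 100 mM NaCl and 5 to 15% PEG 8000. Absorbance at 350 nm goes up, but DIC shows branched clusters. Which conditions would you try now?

I would control the assembly state before varying anything else. Ring formation can fold up the flexible segments needed for condensation, so your clusters may just be rings stuck together.

Begin with a urea series, monitored by light scattering and circular dichroism. Select the first concentration at which the rings are gone but the core is intact. Modest helix loss is expected, whereas core unfolding before dissociation rules this plan out.

Expose the protein to urea ahead of PEG, and do not dilute below that concentration. Assuming it is 3 M, combine 10 µL of 64 µM protein in 4 M urea with 10 µL of 2 M urea, 200 mM NaCl and 20% PEG, both in 20 mM HEPES, pH 7.6. Judge by DIC at fifteen minutes against your original mixture, buffer alone and urea alone.

Next, disrupt the ring interface by mutation and repeat without urea. Droplets there would support disassembly as the cause. Test their fluidity by photobleaching, and treat the identity of your puncta as a separate question.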